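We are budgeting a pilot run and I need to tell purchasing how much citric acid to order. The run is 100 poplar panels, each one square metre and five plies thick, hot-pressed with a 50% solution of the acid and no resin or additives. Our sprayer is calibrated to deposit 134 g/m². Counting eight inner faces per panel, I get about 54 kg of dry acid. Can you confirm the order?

Order about 27 kg, plus spraying losses: 100 panels × 4 faces × 1 m² × 67 g/m² gives 26.8 kg. Every joint should bring one coated face against uncoated wood. Spraying all eight doubles your bill and risks losing panels to delamination.

Coat only the tops of the lower four veneers, dry them (60 °C, six hours) and stack without flipping. Use 180 °C and successive stages of 1.5 MPa (5 minutes), 3.0 (10), 1.5 (2.5) and 0.5 (2.5). Support for this rule is limited, so shear-test a few panels before committing the run.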